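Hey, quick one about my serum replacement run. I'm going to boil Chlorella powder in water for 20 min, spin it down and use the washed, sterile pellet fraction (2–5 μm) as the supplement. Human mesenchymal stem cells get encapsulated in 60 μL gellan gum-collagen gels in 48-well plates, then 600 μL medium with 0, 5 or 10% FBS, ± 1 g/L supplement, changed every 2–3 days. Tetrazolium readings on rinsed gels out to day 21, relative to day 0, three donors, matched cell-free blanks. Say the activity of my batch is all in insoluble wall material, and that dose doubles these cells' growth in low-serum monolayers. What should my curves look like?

The thing to check is whether your active material can reach the cells. In a monolayer, 2–5 μm particles settle directly onto them. A gellan-collagen gel has a continuous polymer network with openings roughly tens to hundreds of nanometres across, and particles that large barely diffuse anyway. They will collect on the gel and the well floor, while serum proteins can diffuse in. Since all your activity is insoluble, only cells at the surface are likely to encounter it, probably too few to reproduce the doubling.

Particles that survive rinsing could also add absorbance, but boiled walls have no active metabolism, and your matched blanks should cover most of that background.

So expect the curves with and without supplement to nearly overlap at each serum level: flat or declining at 0%, rising modestly at 5% and highest at 10%. A small late difference could come from cells growing onto the surface. That null result would reflect failed delivery and wouldn't mean the batch is inactive. To test it in 3D, mix the particles in with the cells before gelation, make matching particle-loaded blanks, and run a low-serum monolayer alongside to confirm activity.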